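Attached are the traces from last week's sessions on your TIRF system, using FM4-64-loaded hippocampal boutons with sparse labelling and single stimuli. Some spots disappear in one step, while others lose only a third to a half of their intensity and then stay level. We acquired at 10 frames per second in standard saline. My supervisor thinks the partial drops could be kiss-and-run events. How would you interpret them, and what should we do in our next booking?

I can't see the traces here, but from your description I would first suspect spots containing two or three labelled vesicles. Losing one would remove a half or a third of the signal. Axial movement is next, since a retreat of 40 to 70 nm gives a similar drop in a 100 nm evanescent field. FM4-64 also leaves membranes slowly, so some may linger or be recaptured even after full fusion. Kiss-and-run is possible, but 100 ms frames won't resolve brief pore openings.

For the next booking, I would do the following.

1. Compare absolute intensities, starting with last week's data. Multiple vesicles predict brighter starting spots and partial steps about the size of complete ones, though depth will blur this.

2. Reduce loading to one or two stimuli. Partial drops should become rarer if they reflect multiple vesicles.

3. Interleave TIRF and widefield frames. Movement dims mainly the TIRF signal, whereas dye loss dims both.

4. Record separate runs at 50 to 100 frames per second on a cropped field, looking for stimulus locking and lateral dye spread. Include unstimulated and calcium-free controls.

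5. Finish with a long train to confirm that the remaining fluorescence is releasable.

If spots with single-vesicle brightness still show stimulus-locked partial loss in both modes, kiss-and-run becomes a reasonable interpretation. I would then compare runs with and without the scavenger ADVASEP-7 flowing at about 1 mM, since its effect varies between labs. More complete drops would suggest slow dye escape, but wouldn't exclude kiss-and-run, which a scavenger may mask. Either way, seek independent evidence, such as a pHluorin reporter with rapid acid quenching.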